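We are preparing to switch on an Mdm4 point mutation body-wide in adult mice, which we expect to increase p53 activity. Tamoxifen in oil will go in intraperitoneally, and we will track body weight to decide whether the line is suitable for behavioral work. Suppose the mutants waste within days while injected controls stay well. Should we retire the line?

Most people would repeat with more controls, but animals lacking the mutation cannot reveal harm requiring both mutation and procedure. In adult Rosa26-CreER Mdm2 I438K mice, intraperitoneal tamoxifen in oil causes severe gut injury, while subcutaneous dosing switches efficiently without it. That isn't established for your allele, so test it.

Give a few mutant littermates matching doses intraperitoneally or subcutaneously. Weigh daily and, within humane endpoints, examine gut histology and Mdm4 recombination on one shared day. Similar recombination with only intraperitoneal injury indicates a route effect. Keep the line until you have that answer.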